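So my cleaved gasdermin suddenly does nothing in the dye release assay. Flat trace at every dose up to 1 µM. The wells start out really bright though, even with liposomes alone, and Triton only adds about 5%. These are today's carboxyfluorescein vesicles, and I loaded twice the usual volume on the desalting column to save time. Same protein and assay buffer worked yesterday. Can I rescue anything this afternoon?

Yes, very probably. The overloaded column most likely let free carboxyfluorescein through with your vesicles, and that background is swamping any release. With Triton adding only 5%, the assay has almost no range, so there's no reason to blame the protein yet.

Run the vesicles through a fresh or thoroughly washed column equilibrated in assay buffer, loading your usual volume or less. On a PD-10, 0.5 to 1 mL gives good separation. Collect small fractions and keep the early, slightly turbid, dull orange ones, leaving behind the bright yellow-green band that follows. Sacrifice the tail of the vesicle peak, since purity matters more than yield here.

Before setting up a plate, dilute a little of each fraction to assay concentration and read it with and without 0.1% Triton. You want at least a fivefold increase, or something close to yesterday's. Check that the readings are below the detector's ceiling, because saturation also hides the Triton response. Pool the good fractions and match their Triton signal to yesterday's at the same gain, which gives roughly the same lipid concentration if encapsulation was similar.

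If the background stays high, watch liposomes alone for ten minutes. A high, steady signal suggests remaining free dye and calls for another pass. A rising one means leakage, so check that the outside buffer matches the osmolarity of the dye solution. If the background falls but Triton still adds little, you have too few vesicles or too little trapped dye. In that case, remake them with 50 to 100 mM carboxyfluorescein, fully dissolved at pH 7.4, which takes a couple of hours if you have a dried film ready.

Once the range is back, try buffer alone, Triton and one dose that worked yesterday before committing to the full titration. Any of yesterday's vesicles left in the fridge would let you confirm the protein's activity while the column runs.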